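Inside a collagen droplet, white blood cells can creep outward even when equal attractant has been added to the gel and the surrounding liquid. Possibly the collagen holds some back, creating a faint gradient. Subtract this "directionless" control from a test result, and some real migration is subtracted too.

Similarly, a short sequence chosen as a neutral reference for RNA splicing may contain an overlooked signal that discourages cutting at one site. Candidates that truly discourage it then seem to do nothing, while inactive ones seem to encourage it.

Both blanks contain some of the effect they were meant to lack.

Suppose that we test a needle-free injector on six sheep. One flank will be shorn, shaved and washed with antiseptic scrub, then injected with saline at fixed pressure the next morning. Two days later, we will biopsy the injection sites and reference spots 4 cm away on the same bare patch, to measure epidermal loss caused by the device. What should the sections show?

These references are also heavily handled, and anything that handling contributes will be deducted from the answer. Preparation injury would be our equivalent of the drift or the hidden signal, making the injector seem gentler than it is.

Be ready for damage in both sets of sections. Shaving plus scrubbing can leave horses with tiny ulcers and inflammation around dermal vessels that outlast several days' rest and escape the naked eye. Whether sheep respond alike has to be checked:

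1. Pilot the preparation without injection, and biopsy at three days alongside untouched skin.
2. Score ulceration and dermal inflammation separately and blind.
3. If preparation causes injury, try gentle clipping, with shaving deferred until biopsy, and verify that this helps.
4. Credit the device only with ulcers beyond the background, and never call it harmless because it matches an ulcerated reference.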